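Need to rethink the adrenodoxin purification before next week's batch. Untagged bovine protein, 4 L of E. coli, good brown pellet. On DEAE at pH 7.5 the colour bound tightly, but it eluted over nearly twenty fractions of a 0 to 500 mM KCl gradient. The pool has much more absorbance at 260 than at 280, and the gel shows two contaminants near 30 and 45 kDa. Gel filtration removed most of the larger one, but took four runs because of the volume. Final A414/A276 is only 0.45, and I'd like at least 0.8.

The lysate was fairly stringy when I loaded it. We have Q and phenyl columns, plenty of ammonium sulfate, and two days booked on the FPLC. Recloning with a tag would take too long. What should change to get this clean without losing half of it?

Nucleic acid is almost certainly your main problem, explaining the stringiness, high A260 and much of the smearing and poor ratio. Lyse with Benzonase (about 25 U/mL) and 2 mM MgCl2, without EDTA, until the lysate pours freely, then spin hard.

Load onto DEAE, wash with 100 to 150 mM KCl until A260 settles, backing off if the colour moves, and step elute at about 350 mM. Longer nucleic acids should mostly stay behind.

Add ammonium sulfate to about 60% saturation, keeping the pH near 7.5, and spin. Adrenodoxin should stay soluble while many contaminants precipitate. Load the supernatant onto phenyl equilibrated to match, and run a descending gradient over ten column volumes. Test both the cut and binding on 1 mL first, lowering the salt if the pellet is brown.

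Dialyse overnight, bind to Q and elute with 150 to 450 mM KCl. Pool by A414/A276, keeping the shoulders for reprocessing. If you are still below 0.8 or the 30 kDa band persists, concentrate on a 3 kDa membrane for a single gel filtration run.

Try the nuclease and Q steps on your existing pool this week. A falling A260 and rising A414/A276 will confirm the diagnosis and may rescue that batch.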